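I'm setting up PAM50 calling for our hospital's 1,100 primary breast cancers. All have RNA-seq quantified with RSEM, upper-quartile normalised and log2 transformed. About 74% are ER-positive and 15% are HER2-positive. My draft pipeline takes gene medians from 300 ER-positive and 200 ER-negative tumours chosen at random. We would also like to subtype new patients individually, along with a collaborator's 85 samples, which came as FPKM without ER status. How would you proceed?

The most valuable change is to add a second round of centring. Although 500 tumours sounds ample, another draw would probably alter around one call in twenty, because so many tumours have two almost equally good centroid matches. Recentring on equally weighted subtype means should leave nearer one in a hundred.

1. Build the reference from your own 1,100 cases. Their processing is uniform and their receptor mix is representative, but confirm that all major subtypes appear.
2. Let your draft pipeline make a first call for each tumour by highest Spearman correlation. Your subset comfortably exceeds the 50–100 minimum.
3. For each of the 50 genes, obtain the mean uncentred log2 expression within each called subtype, across all 1,100 cases.
4. Combine those means as reference = (Luminal A + Luminal B + HER2-enriched + Basal-like + Normal-like) / 5. If Normal-like is rare or vanishes in some runs, remove it and divide by 4. Equal weights keep your plentiful luminal tumours from dictating the result.
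5. Subtract the new reference from the original log2 matrix and make the final calls.
6. Restart from about ten different subsets and tabulate the share of identical final calls for each pair of runs. Report tumours as ambiguous if they keep changing or their two best correlations are close.

Freeze that reference and apply it to each new patient processed through the same pipeline. No ER status is needed. Your collaborator's samples must first be requantified and normalised your way, since mixing FPKM data with an RSEM reference can noticeably degrade the calls.

If you compare against earlier labels, perhaps a tenth will differ, as those depend on their own reference and especially its ER proportion. Finally, your reruns all share one cohort, so their agreement demonstrates repeatability without proving biological accuracy. Support for better prognostic value is still thin and retrospective.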